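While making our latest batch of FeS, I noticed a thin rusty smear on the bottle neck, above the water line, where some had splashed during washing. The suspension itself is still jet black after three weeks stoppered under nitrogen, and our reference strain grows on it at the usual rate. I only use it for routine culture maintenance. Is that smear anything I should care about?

No, that smear is just splashed FeS that oxidized as a thin film, most likely while it was exposed to air during washing. A jet black suspension and normal growth of your reference strain are the checks that matter for routine maintenance, and your batch passes both.

Carry on using it, and flush the headspace with nitrogen after each opening. I'd leave the smear where it is, since cleaning it off would only let more air in. Make a fresh batch when the suspension itself starts turning brown or your reference strain grows noticeably more slowly.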